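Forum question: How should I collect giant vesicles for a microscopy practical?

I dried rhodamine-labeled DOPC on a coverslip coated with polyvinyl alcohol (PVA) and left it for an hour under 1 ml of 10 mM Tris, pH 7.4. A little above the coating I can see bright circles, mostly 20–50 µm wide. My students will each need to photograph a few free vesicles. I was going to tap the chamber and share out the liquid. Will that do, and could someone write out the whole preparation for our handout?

Best answer: Those circles arise as water enters the PVA and the dried lipid, lifting bilayers that swell into vesicles. The dye stays in the membrane, so a focal plane through a vesicle shows a ring.

How to collect them depends on the salt present during growth. At around 150 mM NaCl, DOPC forms crowded hemispheres attached to the film, and tapping brings them off in clusters. That calls for sparse lipid and gentle pipetting just above the surface. Your buffer is only 10 mM Tris, in which vesicles grow as separate, closed spheres, so go ahead and tap.

Here are the steps for your handout.

1. Plasma clean the glass, spin coat it with 5% PVA of molecular weight about 145,000, and dry it at 50°C for 30 minutes.
2. Spread the labeled DOPC evenly. A reasonable starting amount is 5 µl of a 1 mg/ml solution on a circle 22 mm across.
3. Leave the coverslip under vacuum for at least two hours.
4. Add 1 ml of 10 mM Tris and wait about an hour at room temperature.
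5. Focus on the film and then a few micrometers higher to see the spheres.
6. Treat the viewing chambers with 3 mg/ml beta-casein for five minutes, so that vesicles do not burst on the glass.
7. Tap the growth chamber gently to release the vesicles. Do not sonicate, since that makes them smaller and introduces tubules and debris.
8. Move the suspension into the viewing chambers with a cut pipette tip.

Have the students look for single vesicles of roughly 10–100 µm with clean outlines. If theirs are small or contain tubules, they should handle the next sample more gently.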